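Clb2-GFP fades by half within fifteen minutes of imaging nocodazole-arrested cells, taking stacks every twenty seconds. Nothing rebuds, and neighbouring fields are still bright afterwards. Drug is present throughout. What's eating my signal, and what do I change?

This is almost certainly photobleaching. Neighbouring fields share the drug and stay bright, and nothing rebuds, so slippage with Clb2 degradation is unlikely. You are giving each cell 45 stacks in fifteen minutes.

Take stacks every two to three minutes, using about five planes 0.8 microns apart. Lower the excitation, bin 2 by 2, focus in transmitted light, and make sure the illumination is off between exposures.

To confirm, take 45 stacks back to back on a fresh field. Bleaching will give roughly the same loss per stack despite the shorter time.

If you need twenty-second resolution, use a single plane or a short window, and correct against a background-subtracted bleaching curve from arrested cells. Check that imaged cells still divide after washout, since correction won't undo photodamage.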